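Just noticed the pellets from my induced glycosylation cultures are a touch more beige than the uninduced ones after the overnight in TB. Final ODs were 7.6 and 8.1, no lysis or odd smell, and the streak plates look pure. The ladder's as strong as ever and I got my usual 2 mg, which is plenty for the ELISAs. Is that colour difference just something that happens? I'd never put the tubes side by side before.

Yes, that just happens, and nothing you describe suggests a problem. Induced cells are making extra protein and glycan, which shifts their metabolism and how the pellet packs and scatters light. Slight differences in shade are common, especially after a night in a rich medium like TB.

ODs of 7.6 and 8.1 are practically the same, the plates look pure, and your ladder and yield are unchanged. Use the 2 mg for your ELISAs and keep the protocol as it is.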